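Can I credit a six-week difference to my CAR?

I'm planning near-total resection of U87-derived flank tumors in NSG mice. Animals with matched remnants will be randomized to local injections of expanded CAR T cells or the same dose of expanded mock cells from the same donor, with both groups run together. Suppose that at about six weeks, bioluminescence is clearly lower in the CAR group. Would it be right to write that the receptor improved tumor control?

Yes, that reading would be right.

The time to worry in this model is when remission is taken as proof of CAR activity without allowing for what T cells do anyway. Injected locally after near-total resection, unexpanded human T cells lacking any CAR eliminate most or all subcutaneous U87-derived remnants in about a month. Even expanded ones eliminate around half. A useless receptor can therefore look curative next to saline, and a good one can tie with mock cells on remission counts. That is why mRNA CAR experiments should start with expanded cells on days 0 and 5, a burden comparison over days 2–8, and continued follow-up.

Your comparison already contains that background. The control mice get equally many expanded cells from the same donor, at the same time, against matched remnants. Whatever those cells achieve without a receptor is represented in the control signal, and late imaging can still reveal a benefit of expanded CAR cells beyond it.

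Compare log bioluminescence between the groups, and report a clearly lower six-week burden as a benefit of the CAR.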